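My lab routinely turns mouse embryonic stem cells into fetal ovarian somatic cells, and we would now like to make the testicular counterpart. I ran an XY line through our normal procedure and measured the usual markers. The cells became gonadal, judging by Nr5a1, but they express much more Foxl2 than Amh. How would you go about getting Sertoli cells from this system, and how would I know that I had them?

You need just one new ingredient, the WNT inhibitor IWR1. Sex chromosomes alone do not override the ovarian bias of this culture.

Run your procedure as before until day 4, then feed the aggregates with 20 μM IWR1 plus the normal 20 ng/mL BMP4 and 2 ng/mL FGF9. For the base medium, 10% KnockOut Serum Replacement is reported to outperform 15%. Take care over the inhibitor dose, because the 2 μM familiar from other protocols has not been shown to suffice.

Embryology may tempt you to remove BMP4 as an ovarian signal. Resist that, since it belongs to the gonadal induction medium and WNT inhibition alone gives functional cells. Boosting FGF9 is no alternative, and you still need the initial CHIR99021 to turn on Nr5a1.

Wait until approximately day 8, then isolate cells high in both Nr5a1 and Sox9 and negative for PDGFRα. Relative to an untreated culture, Nr5a1-positive cells should gain Amh and Dhh and lose Foxl2. Markers alone don't prove function, which requires showing that your cells support spermatid formation in host tubules.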